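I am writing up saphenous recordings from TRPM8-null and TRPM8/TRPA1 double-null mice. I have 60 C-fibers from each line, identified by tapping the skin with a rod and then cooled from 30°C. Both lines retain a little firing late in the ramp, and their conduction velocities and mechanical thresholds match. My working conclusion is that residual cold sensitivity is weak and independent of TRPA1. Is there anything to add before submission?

Data like yours arise from whichever fibers the rod happens upon, so common types dominate. With 60 units, a class making up 5% (3/n) could go unseen. Strong cold responders can have ordinary conduction velocities and mechanical thresholds, so your matching values do not exclude them.

Add an ice search to both lines, with wild types as a positive control. Raise the bath to 33–35°C and speed the flow, because 30°C may conceal the most sensitive fibers. Prepare filaments with C-fiber activity and one to five mechanical fields. Guide a 1 cm³ cube slowly over the corium, never touching it. Wherever firing starts at once, ring the field, confirm a single unit, rewarm, cool to about 7°C over 60 seconds and test mechanosensitivity. Log at least 100 filaments per knockout, including negative and multi-unit ones.

Compare incidence per filament, spike count, peak rate, threshold and the share of spikes near the temperature plateau. Keep rod-found units separate for prevalence, and collect some from the new baseline. A handful of hits can only suggest TRPA1 dependence, so challenge those fibers with an antagonist.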